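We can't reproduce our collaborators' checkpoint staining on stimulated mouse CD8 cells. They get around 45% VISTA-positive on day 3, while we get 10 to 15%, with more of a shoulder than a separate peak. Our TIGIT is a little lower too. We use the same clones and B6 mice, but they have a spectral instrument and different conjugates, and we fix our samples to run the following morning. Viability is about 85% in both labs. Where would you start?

I'd start with fixation and conjugate brightness, since either could turn dim VISTA staining into a shoulder and also reduce TIGIT.

1. Split one stained day 3 sample, running half fresh and half after your usual fixation, with matched FMOs. If fresh wins, run live or fix in 1 to 2% formaldehyde for 15 minutes, wash and store cold and dark.

2. In the same experiment, try their conjugate if your cytometer supports it, or titrated PE or APC. Compare stain index, and exchange FCS files to check gating and unmixing, since blast autofluorescence could inflate their 45%.

3. If the gap remains, run one stained sample on both instruments. Agreement points to the cultures, so compare stimulation, IL-2, density and time since feeding. Mouse CD8s can lose surface VISTA within a day below roughly 3 million/mL, though the threshold may vary, so try denser wells alongside your usual ones.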